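A hasty reader would blame the mutation when yeast lacking the chromatin assembly factor CAF-1 copy their DNA very slowly in the label EdU. Yet unlabelled mutants keep roughly normal time. For unknown reasons, a dose that ordinary yeast tolerate impedes them.

A label can also flatter. The calcium sensor GCaMP6f strengthens engineered heart tissue carrying a phospholamban mutation, probably by easing calcium stress, so its weakness looks milder. Both labels change the performance they are there to record.

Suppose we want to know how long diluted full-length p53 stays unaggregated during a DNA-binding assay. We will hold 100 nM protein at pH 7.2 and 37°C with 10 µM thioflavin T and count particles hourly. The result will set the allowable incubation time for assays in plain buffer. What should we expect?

The monitored sample contains a probe that the working sample lacks, and anything that binds during a process may shift it.

- **Probe:** thioflavin T corresponds to EdU or the sensor.
- **Process:** aggregation corresponds to replication or contraction.
- **Direction:** the parallels disagree, so this must be known for p53 itself.

At 10 µM, thioflavin T inhibits dilute p53 aggregation. Expect too few particles, and risk setting too generous a time limit.

Start instead at 1 µM, which reveals individual aggregates without significant perturbation. Compare with a reaction incubated without dye, bringing both to the same concentration just before imaging. Base the limit on the lowest dose that permits detection and agrees with that control.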